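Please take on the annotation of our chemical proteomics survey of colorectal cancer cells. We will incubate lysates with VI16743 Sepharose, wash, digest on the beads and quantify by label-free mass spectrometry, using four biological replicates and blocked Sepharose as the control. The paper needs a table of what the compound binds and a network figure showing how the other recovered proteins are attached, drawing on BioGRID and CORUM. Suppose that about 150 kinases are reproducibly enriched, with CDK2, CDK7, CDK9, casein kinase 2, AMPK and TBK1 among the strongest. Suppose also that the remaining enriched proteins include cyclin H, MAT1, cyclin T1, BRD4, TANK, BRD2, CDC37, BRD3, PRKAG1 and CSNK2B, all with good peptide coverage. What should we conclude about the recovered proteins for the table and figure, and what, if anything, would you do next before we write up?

Blocked Sepharose lacks the whole ligand, so enrichment over it tells me that a protein depends on the compound for recovery, but not whether it touches the compound. For most of the 150 kinases, direct binding at the ATP site is the natural reading, although a few may arrive with other kinases. Bead stickiness is largely covered by the control, and good coverage across four replicates makes misidentification unlikely.

Most of the other proteins have convincing carriers. Cyclin H and MAT1 belong with CDK7, cyclin T1 with CDK9, CSNK2B with casein kinase 2, PRKAG1 with AMPK, and TANK with TBK1. CDC37 could accompany many kinase clients, so I would not assign it just one. PRKAG1 does bind nucleotides, but its stable place in a strongly recovered complex is explanation enough.

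BRD4 looks equally easy, because the databases will connect it to CDK9 and cyclin T1. Yet BRD2 and BRD3 are present too, and they lack the C-terminal region through which BRD4 recruits that complex. What all three share is a pair of bromodomains, whose acetyl-lysine pockets can accommodate some kinase inhibitor scaffolds. I think direct binding is the likelier explanation, though recovery on chromatin fragments or through casein kinase 2 remains possible. The figure could therefore disguise a second target family as passengers. Competition with free VI16743 would not settle this, since it would remove targets and their partners together.

Before writing up, I would repeat the pull-down in four replicates with lysate preincubated with JQ1 or vehicle. If BRD2, BRD3 and BRD4 fall while CDK9, cyclin T1 and the other kinases remain, I will list them as probable direct bromodomain targets and connect them to the compound. If they persist, I will mark their attachment as unresolved. The kinases can go into the table as presumed direct binders, and their established partners into the figure with edges labelled as inferred from the databases.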